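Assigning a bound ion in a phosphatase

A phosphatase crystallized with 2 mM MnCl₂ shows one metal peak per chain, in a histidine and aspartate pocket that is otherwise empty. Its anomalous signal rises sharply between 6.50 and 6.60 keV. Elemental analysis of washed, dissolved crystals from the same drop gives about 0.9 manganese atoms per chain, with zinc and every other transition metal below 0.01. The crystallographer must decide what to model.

A site that depends on an added salt can hold a mixture when the crystal also contains a tighter-binding metal, such as zinc picked up from labware or carried by the protein. A jump at the added metal's edge then proves only that some of that metal is present. Where the crystal's composition is unknown, the site must also be measured across the edges of zinc and any other metal seen by fluorescence.

Here the crystals themselves have been analyzed. That measurement counts metal from every source, which a calculation from reagent purity cannot do. At less than 0.01 atoms per chain, no competitor could fill an appreciable fraction of the pocket. The ordinary reading is therefore correct, and further edges are unnecessary.

Place manganese at the anomalous peak, since the edge jump locates it there. Refine its occupancy and B-factor, compare the B-factor with those of the coordinating atoms, and inspect the distances and residual density. Report the site as manganese, citing both the anomalous data and the elemental analysis.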